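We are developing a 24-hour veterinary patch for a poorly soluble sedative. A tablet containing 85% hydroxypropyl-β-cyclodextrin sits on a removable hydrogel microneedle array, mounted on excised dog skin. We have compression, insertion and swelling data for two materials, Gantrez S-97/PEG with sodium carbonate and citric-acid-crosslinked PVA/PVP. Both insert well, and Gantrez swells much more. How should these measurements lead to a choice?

Consider how each measurement arises. Compression and insertion describe dry polymer, and swelling describes polymer in buffer. Removal, however, pulls on a gel that has spent a day beneath concentrated, dissolved tablet. None of your measurements samples that state, and more swelling need not deliver more drug.

The gap matters because tablets rich in this cyclodextrin can make Gantrez/PEG leave its tips in skin, whereas crosslinked PVA/PVP tends to stay whole. The evidence is limited and the mechanism unproven.

It follows that the thing to test is the pair. Run each gel under the real tablet in dog skin for 24 hours. Before wiping, magnify both array and skin, matching material in the pores to shortened needles. For each replicate, calculate:

Tip loss (%) = 100 × needles missing tips / needles originally present.

Peeling and swelling could also contribute to that count, so run matched tablets with glucose replacing cyclodextrin. Loss with both tablets points to curing, swelling or handling. Loss only with cyclodextrin points to incompatibility, so change the gel. Compare permeation only among pairs that come out whole.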